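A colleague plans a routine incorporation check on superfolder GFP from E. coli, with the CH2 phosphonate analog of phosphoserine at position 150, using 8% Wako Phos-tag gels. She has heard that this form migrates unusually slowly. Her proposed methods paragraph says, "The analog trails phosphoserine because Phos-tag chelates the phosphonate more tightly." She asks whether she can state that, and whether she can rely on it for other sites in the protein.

She can state the shift, but should drop the explanation. At position 150, the analog lags far behind the serine and phosphoserine forms before those two have parted. The lag depends on the Phos-tag gel, since it vanishes on ordinary SDS-PAGE. Chelation is likely but unproven, and why the analog lags more than phosphoserine remains unsettled, so other sites need their own standards. For this construct, she should run briefly, leave serine and phosphoserine together, and report the high band matching her analog standard as upper / (upper + lower).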